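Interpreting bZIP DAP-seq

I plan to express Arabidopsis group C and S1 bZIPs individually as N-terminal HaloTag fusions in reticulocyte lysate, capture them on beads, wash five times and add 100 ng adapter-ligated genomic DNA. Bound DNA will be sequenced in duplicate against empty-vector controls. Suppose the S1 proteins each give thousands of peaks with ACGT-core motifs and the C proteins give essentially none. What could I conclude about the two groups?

A bZIP must dimerise to bind DNA, so expressing each alone mainly tests whether its homodimer can hold DNA through the washes. Thousands of ACGT-centred peaks show that the lysate, beads and library support this for the S1 proteins.

The first concern is that the C proteins might be poorly made or misfolded, which an empty-vector control cannot reveal. That could easily explain one blank, but it would have to affect the whole C group while sparing every S1 protein. C proteins are longer, but still well within the range of reticulocyte lysate, and the bZIP domain is a simple helix needing no cofactor or disulfide. The same N-terminal tag is also tolerated by the S1 proteins, where it sits closer to the basic region. Wholesale failure is therefore unlikely. An anti-HaloTag blot of lysate before and after capture would check it; use the supernatant because the tag binds the beads covalently.

The second concern is that the handling selects for stable complexes. Five washes can remove untethered partners and weakly held DNA, and the lysate lacks the plant signalling that regulates dimerisation of proteins such as bZIP63. This could turn weak binding into no peaks, so it limits the conclusion to these conditions. It does not erase the contrast, which fits the known preference of C proteins for S1 partners over themselves.

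You could conclude that S1 proteins bind ACGT elements without another plant protein, most likely as homodimers, whereas C proteins alone bind too weakly to detect and probably need a partner. You could not conclude that C proteins do not bind DNA in plants. Next, co-express each Halo-tagged C protein with an S1 protein lacking HaloTag. Restored peaks would show that the C protein is functional and support binding as a heterodimer.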